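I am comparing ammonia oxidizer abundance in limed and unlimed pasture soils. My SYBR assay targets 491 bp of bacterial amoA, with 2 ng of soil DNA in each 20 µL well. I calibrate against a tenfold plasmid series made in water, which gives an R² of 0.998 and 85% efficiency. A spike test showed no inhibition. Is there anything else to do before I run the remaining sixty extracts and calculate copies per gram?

Yes, even out the amplification conditions. Your plasmid wells contain almost no DNA and may copy this long fragment less efficiently than the soil wells, making abundances several times too high. Neither R² nor the spike test excludes that. Blend salmon sperm DNA, checked for cross-amplification, into the entire master mix at 0.05 ng/µL final. Because some mixes show no benefit, try one plate with and without it. Use LinRegPCR on unsubtracted readings to get each well's exponential slope of log10 fluorescence per cycle. Proceed when percent efficiency, 100 × (10^slope − 1), matches between plasmid and soil.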